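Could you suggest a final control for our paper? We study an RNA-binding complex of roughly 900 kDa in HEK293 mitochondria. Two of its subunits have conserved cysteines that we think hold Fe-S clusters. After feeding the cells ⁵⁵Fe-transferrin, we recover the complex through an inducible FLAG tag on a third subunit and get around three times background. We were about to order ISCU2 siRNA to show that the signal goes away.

Order siRNAs against your two cysteine-bearing subunits instead. Without ISCU2, cells act iron-starved and overload their mitochondria, probably forming aggregates that contaminate beads. At your signal level, a tripled background would hide total cluster loss, and counts might even climb.

1. Keep your bait, and use an unrelated FLAG-tagged mitochondrial protein for background.
2. Transfect both siRNAs together on days zero and three, alongside a nontargeting control. Label from day three, induce on day four, and harvest on day six.
3. Measure lysate ⁵⁵Fe per milligram of protein, and proceed only if the conditions are similar.
4. Divide bead counts by input protein and look for a fall toward background. Blot for bait and partners, since assembly may suffer.
5. Complement with RNAi-resistant wild-type or cysteine-substituted subunits, then assess function and assembly. A mutant's failure counts only if it is expressed and the wild type rescues.

Cluster type will need spectroscopy or a structure. Experience with ISCU2 varies between labs, so pilot its effect on lysate iron and control beads if you still want it.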